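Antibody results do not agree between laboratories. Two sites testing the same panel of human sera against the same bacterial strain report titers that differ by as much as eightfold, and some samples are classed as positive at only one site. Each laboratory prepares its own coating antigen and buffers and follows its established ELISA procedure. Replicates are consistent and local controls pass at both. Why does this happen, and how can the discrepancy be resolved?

The most likely cause is the coating antigen, compounded by different ways of calculating titers and defining positivity. Consistent replicates and passing controls show that each assay is repeatable, but not that the two measure the same thing.

- Antigen preparations from one strain can expose different epitopes, depending on medium, growth phase and inactivation. Share one batch, coated at the same concentration on the same plate type.
- Endpoint definitions and cutoffs can shift titers severalfold and flip borderline samples. Agree on one dilution series, curve fit and positivity rule.
- Conjugates differ in strength and specificity. For example, anti-IgG that recognizes light chains also detects IgM and IgA. Use one lot of an Fc-specific conjugate.
- Blockers, incubation conditions and development times alter both background and weak antibody binding. Specify these in a common protocol.

Start by exchanging raw absorbances and analyzing them identically, which needs no bench work. Then plot one site's log titers against the other's. A consistent offset suggests a calibration difference, whereas changes in sample ranking suggest different antigen or conjugate specificity.

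Next, have both sites test about 20 blinded sera, including negatives and discordant samples, against both antigen preparations side by side on three days. Use identically stored aliquots. If the discrepancy follows the antigen, you have your cause. If it stays with the laboratory, swap conjugates and then buffers, and have one operator watch the other work.

If the antigen is pneumococcal lysate, also ask whether either site grows it as a biofilm. Pneumococci colonize in that form, so antibodies from carriage can react more strongly with biofilm lysate than with mid-log broth lysate, provided the strain forms good biofilms. The effect on titers is uncertain, so if the sites differ in this, compare both lysates at equal protein concentration before choosing a shared batch.

For lasting agreement, run a shared reference serum on every plate and report units interpolated from its four-parameter curve. Use an international standard if one exists, or a large aliquoted positive pool. This corrects scale differences, although it cannot compensate for different antigens. Set a common cutoff and equivocal zone using well-characterized sera, and agree on acceptance criteria beforehand, such as 90% of results within twofold.

Until then, avoid pooling titers across sites. If agreement remains poor, test all samples that need direct comparison in one laboratory.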